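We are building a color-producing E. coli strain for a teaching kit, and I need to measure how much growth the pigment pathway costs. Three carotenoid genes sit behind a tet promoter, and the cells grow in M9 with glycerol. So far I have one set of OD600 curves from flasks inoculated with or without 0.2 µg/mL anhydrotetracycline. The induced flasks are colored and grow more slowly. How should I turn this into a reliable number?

You will need a new run, chiefly to change when the inducer goes in. Exposure from the start can slow E. coli carrying a tet vector with no insert, so your gap may overstate the pathway's cost. Adding an empty vector to the same design would expose that problem, but an inhibited reference can also mask a real cost. Plasmid-free cells will not warn you, because they can grow normally under the same treatment.

1. Establish the timing in your medium. OD600 0.5 is a reasonable starting point, although its support is limited and comes from LB. Induce the empty vector at 0.1, 0.25 and 0.5, and take the earliest density at which it tracks its solvent control.
2. Start at least three independent overnights each of the pigment strain and the same host with empty vector. Include the plasmid-free host without antibiotic.
3. Dilute to OD600 0.05 in inducer-free M9.
4. As each flask reaches your chosen density, divide it. Give one half 0.2 µg/mL anhydrotetracycline and the other an equal volume of solvent.
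5. Measure immediately and every half hour for four hours, diluting into the linear range. Fix the endpoint beforehand. Two hours is a practical suggestion, though slow growth on glycerol may justify four.
6. Compute D = log2(endpoint OD / OD at induction), then ΔD = D(induced) − D(solvent) for each pair.
7. Report mean ΔD for the pathway minus mean ΔD for the empty vector, with a confidence interval. A negative number gives the doublings lost to the pathway.

Trust that number only if the two empty-vector curves still coincide. If they separate, induce later or use less, and confirm that the pathway is still expressed. Look for filamentous cells too, since they distort OD. A small or slowly developing cost may escape this short window.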